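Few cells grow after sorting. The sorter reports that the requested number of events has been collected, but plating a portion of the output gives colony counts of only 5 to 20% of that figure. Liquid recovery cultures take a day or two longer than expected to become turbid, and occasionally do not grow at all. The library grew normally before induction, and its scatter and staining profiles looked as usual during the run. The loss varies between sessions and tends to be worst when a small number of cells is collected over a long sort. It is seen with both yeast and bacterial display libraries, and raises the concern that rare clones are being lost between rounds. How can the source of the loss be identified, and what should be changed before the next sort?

The likeliest loss is in the collection tube. A few thousand droplets amount to only microlitres, so during a long sort cells can dry on the wall or sit in nearly pure sheath fluid. Poor viability after induction comes next, followed by incorrect drop delay or harmful fluidics.

One short session with spare induced library should separate these:

- To test collection, sort 500 cells into your usual tube and 500 into medium, then plate half of each immediately and half after a typical sort duration. Better recovery in medium, or a decline with time, implicates collection conditions.
- To test starting viability, plate counted cells before induction, after induction and after staining. Dead cells can scatter and stain normally. If induction is responsible, shorten it, lower the temperature or, for bacteria, reduce the inducer. Add a viability dye to the sort.
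- To test delivery, sort 100 beads onto a slide and count them. A shortfall calls for resetting the drop delay and stream aim. For bacteria, also check that noise is not being counted as cells.
- To test instrument damage, sort 100 cells onto separate spots on agar. If beads arrive but survival is well below that of unsorted stained cells, use preservative-free sheath, flush out residual bleach and try a 100 µm nozzle at lower pressure.

For the next sort, use polypropylene tubes precoated with 1% BSA and containing 1 to 2 mL of YPD for yeast or SOC for bacteria. Aim the stream into the liquid, rinse down the walls and change tubes every 20 to 30 minutes. Avoid centrifuging small outputs. Recover for an hour, then dilute into a few millilitres of selective medium with glucose to repress display.

Rare clones are at risk: at 10% recovery, a clone collected five times is lost about 60% of the time. Until recovery improves, aim to collect 30 to 50 copies of each wanted clone, and repeat badly affected rounds from frozen input.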